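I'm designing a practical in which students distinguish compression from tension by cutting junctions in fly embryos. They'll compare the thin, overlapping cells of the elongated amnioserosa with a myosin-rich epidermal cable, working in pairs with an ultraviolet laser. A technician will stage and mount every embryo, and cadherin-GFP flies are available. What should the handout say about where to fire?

Best answer: Beginners' staging errors would normally top the list, but your technician removes that risk. The handout's real difficulty is that a target can look isolated simply because its surroundings aren't labelled. People then hit two things and explain the outcome with one.

Under amnioserosa junctions there is often a nucleus. Striking it is associated, for reasons still unknown, with outward movement instead of the usual inward movement. An unlucky pair could see both tissues open and conclude that both are tensed. The cable's ordinary recoil isn't in doubt.

Supply embryos with histone-RFP as well as cadherin-GFP, and work out a safe clearance from your own pilot cuts. Then write: "Just before firing, take a stack from the junction down through the nuclei. Choose a site with the stated clearance from every nucleus, whichever cell owns it. Image the nuclei again afterwards, and give those images to another pair to score, without telling them which way the tissue moved. List nuclear hits separately before interpreting any outward result."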